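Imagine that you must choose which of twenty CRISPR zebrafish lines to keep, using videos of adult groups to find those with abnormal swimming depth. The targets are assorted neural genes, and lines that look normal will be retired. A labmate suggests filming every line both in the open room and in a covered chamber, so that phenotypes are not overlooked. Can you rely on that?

Question 1. What could go wrong with just one setting?

You could retire a valuable line. Enclosure lessens or conceals severe bottom-dwelling in nrxn2 shoals, while nrxn1 shoals reveal surface-dwelling when enclosed. Wild types look much the same either way and offer no hint of the loss.

Question 2. How dependable is the suggestion?

It catches these neurexin phenotypes, across several alleles. How often it will pay off with your genes and chamber is less predictable, and even nrxn3 shoals look normal in both settings. The comparison tells you directly whether your two settings give different answers for each line.

Question 3. How should you choose?

Begin with about four fresh shoals of ten per genotype per setting, including wild types, with the same tank and water depth. Let them settle for five minutes, film from the side for ten, and score all three thirds. Compare genotype gaps across settings, using shoals as replicates. Keep lines with a convincing difference in either, retest ambiguous ones, and retire only those whose confidence intervals exclude a meaningful difference in both.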